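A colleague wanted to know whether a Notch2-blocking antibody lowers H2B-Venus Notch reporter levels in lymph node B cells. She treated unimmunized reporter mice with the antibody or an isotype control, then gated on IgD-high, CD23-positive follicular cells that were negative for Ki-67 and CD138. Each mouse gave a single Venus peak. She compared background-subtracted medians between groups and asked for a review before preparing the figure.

Comparing median Venus is the standard approach, and its weakness is that brightness can reflect cell state as well as Notch history. That matters during plasma cell differentiation, when cells with more CD138 are more often dim at the same division number. It also matters for marginal zone cells, roughly half of which are dim while still expressing abundant Hes1.

Neither circumstance applies to this gate. She measured resting follicular cells lacking both Ki-67 and CD138, a population that holds on to the reporter. The single peaks also give her no reason to report dim and bright fractions separately.

Her analysis should go ahead as it stands. She should plot one background-subtracted median per mouse, using identical gates and instrument settings, and give the difference between groups with a confidence interval. A lower value after antibody treatment can be read in the ordinary way, as reduced accumulated reporter activity. The legend should state the treatment duration, because existing histone-bound Venus takes time to disappear after signaling stops.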